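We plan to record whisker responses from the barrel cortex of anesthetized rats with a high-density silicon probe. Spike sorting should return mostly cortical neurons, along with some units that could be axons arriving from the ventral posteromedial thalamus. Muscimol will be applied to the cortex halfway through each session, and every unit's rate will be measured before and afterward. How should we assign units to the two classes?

A thalamic axon's spikes start outside the cortex, so some survive cortical silencing, though the rate need not hold. In anesthetized mouse visual cortex, heavy muscimol dosing removes about four-fifths of average axonal firing while nearly silencing local cells. Labs differ on this, and in rat barrel cortex it is a risk we will check. Demanding a stable rate could put real axons in the cortical class.

Before examining drug responses, we will flag well-isolated units whose average waveform has a second peak lasting over 1 ms and spreading across more than about 100 µm. We will then divide each unit's rate under muscimol by its baseline and compare it with neighboring somatic units. Flagged units that keep firing beside nearly silent neighbors will be putative axons, whether or not they slow. Sessions in which both groups stop, or both stay active, will prompt a review of dose and spread.

With the cortex still suppressed, we will inject tetrodotoxin into the ventral posteromedial nucleus and assign thalamic origin to candidates that lose nearly all remaining activity.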